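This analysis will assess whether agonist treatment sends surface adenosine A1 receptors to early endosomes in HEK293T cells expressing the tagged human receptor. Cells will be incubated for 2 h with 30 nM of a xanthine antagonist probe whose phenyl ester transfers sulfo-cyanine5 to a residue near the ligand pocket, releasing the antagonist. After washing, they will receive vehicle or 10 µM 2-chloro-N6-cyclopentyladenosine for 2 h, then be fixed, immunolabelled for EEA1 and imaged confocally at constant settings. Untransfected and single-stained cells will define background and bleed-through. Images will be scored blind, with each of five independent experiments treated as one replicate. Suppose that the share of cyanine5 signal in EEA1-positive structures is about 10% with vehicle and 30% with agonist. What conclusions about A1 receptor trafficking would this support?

Because the dye sits near the pocket, I first wondered whether labelled receptors could still respond to agonist. The xanthine leaves during transfer, however, and can wash away. Your 10 µM agonist is roughly tens to thousands of times its dissociation constant, depending on receptor coupling, so even a tenfold affinity loss would leave substantial occupancy. Residual antagonist from 30 nM should compete little after washing. Obstruction would also blunt the response, so it could not explain a threefold rise.

Timing is the other consideration. Cargo passes through early endosomes in minutes to tens of minutes, so by two hours some dye will have recycled or moved onwards. A1 receptors internalise slowly, though, over roughly an hour or more, so continued delivery is reasonable. Tripling the share merely by losing signal elsewhere would require two thirds of the total fluorescence to vanish, which is implausible for this covalent label.

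Your result would support agonist-driven redistribution of surface A1 receptors into EEA1-positive early endosomes, since the impermeant dye marks receptors exposed during labelling. It would also show that labelled receptors remain agonist-responsive. The vehicle's 10% is compatible with constitutive uptake plus some optical overlap. The 30% is a snapshot of location, and does not measure total internalisation or distinguish later recycling from degradation.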